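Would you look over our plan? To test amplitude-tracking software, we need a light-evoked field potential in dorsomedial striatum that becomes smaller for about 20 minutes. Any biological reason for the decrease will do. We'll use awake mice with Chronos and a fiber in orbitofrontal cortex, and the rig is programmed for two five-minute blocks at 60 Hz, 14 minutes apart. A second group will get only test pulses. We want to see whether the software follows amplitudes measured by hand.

Your plan fits the job. I would worry if you were borrowing 5 Hz or theta-burst from slices, since one session of either leaves this response near control levels in awake mice. But your rig is set for 60 Hz, which strongly depresses it in exactly this preparation, and for the length of time you need. Run it as follows.

1. Assign mice to the two groups at random, and keep handling and session length alike.
2. Deliver 15 ms test pulses to the cortex at 0.2 Hz. Adjust power within 8–30 mW until striatal responses are reliable, then leave the test power fixed.
3. Record 30 minutes of baseline, saving raw traces as well as the software's output.
4. Give both blocks as programmed, with the 14-minute gap. The second won't deepen the depression, but keep it, because persistence past 14 minutes after a lone block isn't established and you need 20.
5. Record test responses for 30 more minutes. Take the control group through the same timeline.
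6. Measure amplitudes by hand, blind to the software's values. Average electrodes within each mouse and express the later responses as a change from baseline.
7. Calculate the difference between groups, with a confidence interval across mice. Results do vary from lab to lab, and this comparison, already in your design, confirms the decrease on your rig.
8. Repeat the calculation with the software's amplitudes, and compare the two time courses within each animal.

The decrease might arise at synapses, or from less excitable cortical cells or a less responsive opsin. Any of those gives your software a smaller signal to follow, so you don't need cortical spike recordings. Just describe it as a reduced light-evoked response. There's also no call for a separate pilot of other patterns. Go ahead with the program you have.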